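A hurried chemist could declare a working molecular shuttle broken. Normally, a methyl NMR signal moves upfield when the ring slides onto its site. With a porphyrin tethered to the ring, it moves downfield, probably because sliding undoes a fold. Expectations learned on one family of molecules carry that family's habits with them.

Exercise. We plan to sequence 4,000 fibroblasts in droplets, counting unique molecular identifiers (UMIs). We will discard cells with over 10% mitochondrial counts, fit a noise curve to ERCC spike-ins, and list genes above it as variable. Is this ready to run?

Solution. Here too, one family sets expectations for another, and will lend it its own behaviour. The spike-ins correspond to the plain shuttles, and the genes to the decorated ones. For unknown reasons, spike-ins can be much noisier than endogenous genes, whose technical noise is nearly Poisson once depth is accounted for. The curve would then hide variable genes.

Drop the spike-ins and calculate the baseline instead. For n cells, each with gene count k and endogenous total N, take M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Sampling alone predicts V = M. Score genes by V/M, choosing a cutoff from simulated Poisson(N × M) counts. Results differ between laboratories, so check droplets filled from one RNA solution, where genes should lie near V = M.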